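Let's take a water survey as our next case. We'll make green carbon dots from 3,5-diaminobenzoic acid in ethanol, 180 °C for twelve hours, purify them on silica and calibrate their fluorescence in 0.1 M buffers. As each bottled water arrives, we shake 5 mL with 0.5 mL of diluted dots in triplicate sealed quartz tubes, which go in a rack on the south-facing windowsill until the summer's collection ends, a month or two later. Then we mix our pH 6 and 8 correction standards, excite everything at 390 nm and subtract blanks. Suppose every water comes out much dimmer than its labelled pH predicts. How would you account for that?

We have most likely bleached the dots on the windowsill, so the dimness tells us little about the waters' pH. A few minutes of room light or excitation would hardly matter, but we have given these dilute dots weeks of summer sun. Window glass passes visible and much near-ultraviolet light, including the 390 nm region where they absorb, and quartz offers no protection. Over hundreds of hours, light and dissolved oxygen can destroy the emitting groups, with warmth adding to the ageing.

Our corrections cannot rescue this. We mixed the pH 6 and 8 standards at the end, so they never shared the exposure, and blanks only remove background. Nor can we apply one correction factor, because the tubes waited for different times. We would expect the earliest samples to have generally lost the most.

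We can confirm the cause by comparing a fresh mixture with sunlit and foil-wrapped tubes of the same water. For the survey, we should repeat the measurements with newly opened bottles, adding dark-stored dots to samples and standards together and reading them promptly.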